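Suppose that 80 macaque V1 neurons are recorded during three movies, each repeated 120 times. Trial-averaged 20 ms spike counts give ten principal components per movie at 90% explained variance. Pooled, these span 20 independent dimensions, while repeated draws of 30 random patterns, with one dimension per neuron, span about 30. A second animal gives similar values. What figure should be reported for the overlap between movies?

I start with the arithmetic. Three sets of ten patterns could span anywhere from 10 dimensions, if identical, to 30, if independent. Random patterns give about 30 and the data give 20, so the shortfall is ten.

If that figure later proved misleading despite the baseline and the second animal, where would I look? The random patterns can point anywhere in an 80-dimensional space, while the circuit might reach only part of it. Both animals could share that restriction, so replication would not reveal it. But for unrelated patterns to span only 20 dimensions, the accessible space would have to be close to 20 dimensions, or somewhat more with a singular-value threshold. Nothing given establishes such a tight limit. More importantly, if all three movies were confined to that space, they really would be using the same dimensions. The restriction would explain the overlap without changing its size. It would matter only if I claimed that the movies share more than the circuit's constraints require, which needs a different baseline.

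Could noise have manufactured the overlap? Averaging 120 repeats reduces trial-to-trial variance about 120-fold. Residual correlated noise could contribute a shared direction or two, but independent noise tends to push the estimated subspaces apart. I find it unlikely that noise accounts for a shortfall of ten.

I would report an overlap of about ten dimensions, defined as 20 observed against 30 summed across movies and about 30 expected for unconstrained random patterns. That is one third of the pooled patterns, or 0.5 on a scale from chance to complete overlap, calculated as (30 − 20)/(30 − 10). This measures total redundancy across the three movies, and does not specify how many dimensions are common to all three.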